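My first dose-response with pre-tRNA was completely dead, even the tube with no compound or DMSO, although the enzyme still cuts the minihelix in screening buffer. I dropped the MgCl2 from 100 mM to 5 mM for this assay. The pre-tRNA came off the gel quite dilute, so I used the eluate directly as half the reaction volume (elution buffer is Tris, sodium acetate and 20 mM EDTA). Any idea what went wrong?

The EDTA in your eluate almost certainly took out the magnesium. At half the reaction volume it contributes 10 mM EDTA against 5 mM MgCl2, leaving essentially no free Mg. At 100 mM you would never have noticed.

Ethanol precipitate the pre-tRNA. Bring the sodium acetate to 0.3 M if needed, add about 20 µg of glycogen because the RNA is dilute, then add three volumes of ethanol. Chill, spin, wash twice with 70% ethanol and dissolve in a small volume of water. Some EDTA can carry through, so follow with a desalting spin column if you have one. Refold before use.

For a quick check today, repeat the control with an extra 10 mM MgCl2, giving 15 mM total and about 5 mM free. Chelation releases protons, so check the pH on a mock mix. Run a 100 mM Mg tube and your minihelix control alongside.

If 15 mM restores cleavage, clean up the RNA and carry on. If only 100 mM works, 5 mM is also too low for your enzyme, as expected if you are using RNase P RNA without its protein, so titrate Mg with the cleaned substrate. If only the minihelix cuts, suspect pre-tRNA folding. Before repeating the dose-response, run a time course and choose a point with about 20% cleavage.

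Also titrate DMSO from zero to your screening level, since pre-tRNA cleavage in low Mg and salt may tolerate only 1 to 2%, even when the minihelix assay takes far more. If your doses need more than it tolerates, dissolve fresh compound in PEG 200, checking solubility and repeating the solvent titration.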